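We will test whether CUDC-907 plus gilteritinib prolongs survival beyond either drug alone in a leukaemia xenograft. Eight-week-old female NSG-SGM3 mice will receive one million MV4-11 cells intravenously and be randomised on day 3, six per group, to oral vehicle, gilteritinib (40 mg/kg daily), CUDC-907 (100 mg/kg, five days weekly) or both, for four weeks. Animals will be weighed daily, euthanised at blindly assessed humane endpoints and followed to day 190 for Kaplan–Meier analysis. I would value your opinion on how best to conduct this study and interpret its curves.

Your host does more than support engraftment. NSG-SGM3 mice make human IL-3, GM-CSF and SCF, and the first two can sustain survival signalling when FLT3 is inhibited. This could blunt gilteritinib and increase the apparent value of its partner. However, all arms share that environment, and MV4-11 is strongly FLT3-dependent, so I would expect gilteritinib to remain active. It limits generalisation without invalidating the comparison.

The drugs, vehicle and repeated gavage can also cause weight loss that resembles leukaemia. Misclassifying even two of six animals would matter, but daily weights and necropsy should distinguish the causes. Match vehicles and gavage numbers across arms, predefine dose holds, and check combination tolerability beforehand.

I would proceed with the design. Compare the combination with each single drug by log-rank test, requiring it to beat both, and count toxic deaths as events. Measure human CD45-positive cells in marrow and spleen at each endpoint and in day-190 survivors, who are censored and cannot be assumed cured. A clear separation would show added survival benefit against early, low-burden disease in this host, though it would not establish synergy. With six per group, overlapping curves would leave a modest benefit unresolved.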